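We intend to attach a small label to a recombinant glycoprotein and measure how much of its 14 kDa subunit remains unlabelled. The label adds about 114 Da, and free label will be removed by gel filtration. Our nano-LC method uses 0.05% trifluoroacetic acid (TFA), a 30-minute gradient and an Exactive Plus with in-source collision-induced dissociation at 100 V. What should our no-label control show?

Gel filtration disposes of the familiar worry that free label will tag along. But your measurement reads any added mass as product, while trusting one instrument setting to shed everything else. Where such a step delivers less energy than its setting suggests, loosely held material remains and is scored as real.

Bound TFA adds 113.993 Da, so expect your control to look partly labelled. On this instrument, adducts can remain at about 30% whether the source voltage is off or at its 100 V ceiling. You would therefore underestimate the unlabelled fraction. The size is known from only one glycoprotein, so yours may differ.

Switch on All Ion Fragmentation at the minimum 10 eV. It reduces TFA adducts to around 3%, probably because collisions in the nitrogen-filled cell are more effective. Since even that residue coincides with your product, also change to 0.05% difluoroacetic acid if the separation allows. Make it a total replacement, because half-strength TFA and mixtures of the acids still give TFA adducts. Run the control in triplicate under the new conditions, and confirm that its 114 Da satellite is essentially gone before measuring labelled samples.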